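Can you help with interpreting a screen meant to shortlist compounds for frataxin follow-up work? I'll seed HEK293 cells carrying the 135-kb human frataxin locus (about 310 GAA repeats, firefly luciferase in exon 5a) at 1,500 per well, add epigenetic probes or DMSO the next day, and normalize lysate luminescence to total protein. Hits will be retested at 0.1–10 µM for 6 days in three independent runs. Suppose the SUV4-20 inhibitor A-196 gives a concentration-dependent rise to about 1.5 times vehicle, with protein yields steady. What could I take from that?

Your reporter keeps frataxin's promoter, introns and expanded repeat together, so it is well suited to finding compounds that relieve repression. SUV4-20 deposits repressive H4K20 methylation, and a six-day exposure allows that mark to be diluted as cells divide. Steady protein yields argue against a rise caused by a shrinking denominator.

The main question is whether the response belongs only to the reporter. Some compounds bind and stabilise firefly luciferase, and an integrated locus can be influenced by surrounding chromatin. Either could produce a change of this size, and concentration dependence does not exclude them. However, nothing here specifically points to either, and the large genomic insert offers some buffering against position effects. They would matter for a claim about native frataxin in patients, but are not likely enough to disqualify a mechanistically plausible hit from a shortlist.

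You can take A-196 as a credible hit that raises frataxin reporter expression by about 50% without evident loss of growth, and I would advance it. Next, measure endogenous FXN mRNA and frataxin protein in patient cells. A luciferase counterscreen, an inactive analogue and SUV4-20 knockdown would then establish whether it works through the intended target.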